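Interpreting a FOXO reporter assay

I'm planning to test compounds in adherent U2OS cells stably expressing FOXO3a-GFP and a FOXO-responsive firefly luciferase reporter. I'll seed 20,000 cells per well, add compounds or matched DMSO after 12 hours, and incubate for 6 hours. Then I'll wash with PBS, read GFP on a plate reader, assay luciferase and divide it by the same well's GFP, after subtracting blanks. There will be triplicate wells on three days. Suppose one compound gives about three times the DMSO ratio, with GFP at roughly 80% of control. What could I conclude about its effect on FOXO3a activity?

Start by undoing the division: three times the ratio with GFP at 80% means that raw luciferase rose about 2.4-fold. GFP is an imperfect cell count, since dying cells can remain fluorescent and the compound could change the abundance of the fusion protein. However, washing removes detached cells, and the denominator contributes only a factor of 1.25. If GFP overstates the surviving cells, induction per living cell is even larger. Normalisation cannot have created this increase.

The other possibility is an effect on luciferase itself. Some inhibitors stabilise the enzyme in cells and then wash out or are outcompeted during the assay, raising the signal. That can reach this size, but applies to a small minority of compounds, so it calls for a routine counter-screen with constitutive or binding-site-mutant firefly luciferase.

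You can conclude that the compound raises FOXO-responsive reporter output roughly 2.4- to 3-fold, most likely through increased FOXO activity, with the overexpressed FOXO3a the probable main contributor. The lower GFP may reflect mild cell loss or less fusion protein. The assay does not show direct action on FOXO3a, since AKT inhibition or cellular stress would look similar. Imaging nuclear entry of FOXO3a-GFP and measuring an endogenous target transcript would confirm the hit.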